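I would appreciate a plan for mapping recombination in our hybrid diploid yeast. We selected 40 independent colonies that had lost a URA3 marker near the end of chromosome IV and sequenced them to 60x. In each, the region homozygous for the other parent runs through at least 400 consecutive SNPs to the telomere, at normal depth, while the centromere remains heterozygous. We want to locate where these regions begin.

You can map these directly from the diploid calls. False homozygosity is a worry for tracts with fewer than about ten SNPs, where a few misaligned reads can affect every marker. Yours each contain hundreds, covered by many independent reads, so spore confirmation is unnecessary.

For each colony, report the interval between the last heterozygous marker and the first marker of the long homozygous run, then plot those intervals along the arm. Normal depth argues against deletion, and the pattern fits either mitotic crossing over or break-induced replication.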